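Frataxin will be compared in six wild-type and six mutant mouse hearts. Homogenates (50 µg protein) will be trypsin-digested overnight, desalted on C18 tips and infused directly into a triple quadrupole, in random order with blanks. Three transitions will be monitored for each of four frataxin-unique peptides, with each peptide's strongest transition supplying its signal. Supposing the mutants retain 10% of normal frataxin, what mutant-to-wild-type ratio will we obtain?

The ratio will probably be well above 0.10 and could be close to 1. Its exact value cannot be predicted, and it should not be read as the fraction of frataxin remaining.

The difficulty is that the digest enters the instrument without chromatography. C18 tips remove salts, but leave hundreds of thousands of peptide species to be sprayed together. Each quadrupole passes a window roughly 0.7 m/z wide, so many peptides will accompany each frataxin precursor, and some will yield fragments that also pass the second filter. Frataxin makes up very roughly 0.01% or less of heart protein, so even minor fragments from abundant contractile and metabolic proteins can match or exceed its signal. A sequence unique to frataxin does not guarantee a unique pair of masses, and choosing the strongest transition may select the one with the most interference.

This background should be similar in both genotypes, but it adds to both signals and does not cancel in a ratio. If wild-type frataxin contributes 100 units and background contributes another 100, we will measure 110/200, or 0.55. With 900 units of background, we will measure 910/1,000, or 0.91. Blanks will not reveal this because they lack the heart peptides responsible, and random run order only protects against drift. Disagreement among transitions would warn us of interference, but would not recover the true value.

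We should therefore separate the digests by reversed-phase LC before the triple quadrupole and add heavy-isotope-labelled versions of the four peptides. A peak will count as frataxin only if all three transitions co-elute with the standard and match its relative intensities. A dilution series in heart digest will establish whether a tenth of the wild-type level is quantifiable, and we will enrich frataxin first if it is not. Under those conditions, the ratio should come out near 0.10.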